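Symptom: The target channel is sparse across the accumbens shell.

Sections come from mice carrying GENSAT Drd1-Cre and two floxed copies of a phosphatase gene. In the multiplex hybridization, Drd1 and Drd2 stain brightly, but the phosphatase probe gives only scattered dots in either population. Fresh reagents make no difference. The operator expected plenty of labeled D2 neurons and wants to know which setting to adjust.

Likely cause: The loss may be real. This driver can leave most shell D2 neurons without the floxed gene's mRNA. Raising the gain until they look positive would conceal that.

Test: Put Cre-negative, conditional and germline-null sections through one run. Weak Cre-negative staining points to the assay. Strong Cre-negative staining with weak conditional D2 staining points to the mouse.

Quantify: Set brightness and dot-number criteria on the two reference genotypes and count blind. Within each cell class, retention equals (conditional − null) / (Cre-negative − null), using positive fractions. Scattered dots need not mean surviving expression, since around a fifth of null cells can show at least one. Check for probe overlap with undeleted exons, and for truncated RNA by RT-PCR across the deletion.

Action: If D2 retention is well below 100%, stop describing the line as D1-specific and consider an adult-onset D1 deletion, checked the same way.

Limits: Support for this pattern comes from a single gene and region. Either developmental Cre activity or indirect downregulation could explain it.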